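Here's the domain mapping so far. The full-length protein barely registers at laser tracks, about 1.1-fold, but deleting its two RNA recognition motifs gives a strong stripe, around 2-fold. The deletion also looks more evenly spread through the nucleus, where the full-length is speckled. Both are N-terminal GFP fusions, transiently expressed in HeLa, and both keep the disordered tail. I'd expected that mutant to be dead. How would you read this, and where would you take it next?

My reading is that RNA binding holds the full-length protein in speckles and on transcripts, while something else, probably the disordered tail, drives recruitment. Deleting the RRMs frees that pool, explaining both the even distribution and the stronger stripe. Such tails often respond to poly(ADP-ribose). The mutant could still be functionally dead, since recruitment doesn't show activity.

First compare cells of matched nuclear brightness, since higher expression alone can supply free protein, and measure the full-length stripe between speckles, which can mask a small rise. Include GFP-NLS as the baseline.

Then I'd make three constructs: the tail alone, the RRM deletion without the tail, and full-length protein with the conserved RNA-contacting aromatics mutated in both RRMs. Add an NLS where needed. The point mutant is the most informative, because a strong stripe implicates RNA binding itself. If it loses RNA binding but stays flat, the RRMs may be physically masking the tail.

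While you're cloning, compare the two existing proteins by FRAP, where the deletion should recover faster. Try freeing the full-length protein with an hour of 50 µM DRB or, separately, 100 nM spliceostatin A to block transcription or splicing. Not every factor responds, but faster recovery and a stronger stripe would support this reading. Also try 1 to 10 µM olaparib for an hour to test PAR dependence. If olaparib does nothing, try ATM inhibition next.

Before calling this physiological, check the endogenous protein by staining or a knock-in, since a liberated tail can go places the intact protein rarely does.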